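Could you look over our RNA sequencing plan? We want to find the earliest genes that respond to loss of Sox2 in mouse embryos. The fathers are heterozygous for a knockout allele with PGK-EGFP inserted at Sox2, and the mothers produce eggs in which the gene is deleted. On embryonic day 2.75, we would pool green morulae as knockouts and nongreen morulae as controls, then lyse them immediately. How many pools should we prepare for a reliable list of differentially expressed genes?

Change how you assign embryos before deciding on replication. In mouse embryos, paternally inherited PGK-EGFP at Sox2 is weak until the blastocyst stage, even though PGK is called a constitutive promoter. Dim knockouts would enter your control pools and shrink the expression differences. Extra pools would repeat the same error.

Because you need morulae, collect them this way:

1. Lyse each embryo separately, using a protocol that recovers both DNA and RNA.
2. Genotype each by PCR for the paternal knockout allele, expecting about half to carry it.
3. Sequence embryos individually, or pool RNA only after genotyping.
4. Spread both genotypes across litters and library batches, and base your replicate calculation on these verified groups.

Sorting by colour becomes workable from the early blastocyst stage, on day 3.75, although the share of carriers missed that early is unsettled and needs checking against individual genotypes. Waiting would also change your question, since you want the earliest responses. Keep day 2.75 and assign every embryo by PCR.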